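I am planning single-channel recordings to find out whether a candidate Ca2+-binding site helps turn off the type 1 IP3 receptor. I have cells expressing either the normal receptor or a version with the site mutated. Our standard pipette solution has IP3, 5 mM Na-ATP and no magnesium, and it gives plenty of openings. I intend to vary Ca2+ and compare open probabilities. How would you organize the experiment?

With no magnesium, your 5 mM ATP is largely free, at around thirty times the receptor's EC50 of about 150 µM. Such saturation can make a defective mutant turn off normally, and changing IP3 will not expose the defect.

Build the main comparison around 100 µM Na-ATP and 1 µM IP3, still Mg-free. Expect a similar peak open probability, reached at higher Ca2+. Begin with 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+, go higher if wild type has not declined, and put most replicates along that decline. Because this little ATP buffers Ca2+ poorly, include a suitable chelator.

Run 5 mM ATP as a second condition, recalculating and measuring free Ca2+ for each recipe. Fit activation and inhibition separately, looking for a mutant that activates normally but stays more active on the falling limb. Confirm any difference at 10 µM IP3, and verify closure without IP3.

The evidence for masking comes from just one site, so your two ATP conditions will show whether yours behaves likewise.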